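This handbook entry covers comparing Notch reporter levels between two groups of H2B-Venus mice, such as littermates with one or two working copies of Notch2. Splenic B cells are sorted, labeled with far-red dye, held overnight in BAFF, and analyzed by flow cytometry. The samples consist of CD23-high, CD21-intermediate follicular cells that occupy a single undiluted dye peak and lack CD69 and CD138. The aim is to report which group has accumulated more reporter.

1. Check the cell state. Venus can understate Notch history in differentiating B cells, which are more often dim at equal division number, and in marginal zone cells, about half of which start dim despite high Hes1. These samples are resting follicular cells, which retain the reporter, so the ordinary comparison applies.
2. Acquire both groups with identical settings, so that intensities are comparable.
3. Subtract a reporter-negative control's median to remove autofluorescence.
4. Compare median Venus directly, using one value per mouse, because animals are the independent replicates.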